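At a glance, I would have taken a fourfold rise in a normalised urine metabolite for increased excretion. But concentrations are divided by osmolality to allow for dilution, and some signals don't dilute. If drinking cuts osmolality to a quarter, a flat signal quadruples. My note from this reading is that a corrected value can change solely because its reference did.

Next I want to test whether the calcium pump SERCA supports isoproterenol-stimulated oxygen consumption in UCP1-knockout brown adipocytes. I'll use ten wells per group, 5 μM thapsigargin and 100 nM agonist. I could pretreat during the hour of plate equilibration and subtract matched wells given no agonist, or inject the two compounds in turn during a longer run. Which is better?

In the first design the reference wells are themselves drugged, so their response to the drug would be folded into my result. They stand where osmolality stood, although I subtract them, and here the reference goes up. Thapsigargin can increase these cells' resting respiration while the stimulated peak stays put. If rest moved from 80 to 120 and both groups peaked at 240, I would announce 25% inhibition of an unchanged stimulated rate.

I'll take the longer run, provided I use the right zero, since the reading just before the agonist would repeat the error. I will record before any addition, for an hour after thapsigargin or vehicle, and through the isoproterenol peak. I'll plot the drug's own effect separately, and infer dependence only if the climb from the untreated baseline is reduced.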